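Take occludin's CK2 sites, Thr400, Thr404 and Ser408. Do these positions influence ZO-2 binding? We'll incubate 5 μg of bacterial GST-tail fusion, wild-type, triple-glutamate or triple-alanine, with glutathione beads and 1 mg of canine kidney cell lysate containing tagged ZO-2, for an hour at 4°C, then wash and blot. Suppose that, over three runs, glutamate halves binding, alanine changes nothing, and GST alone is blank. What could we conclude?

Glutamate is smaller than a phosphorylated residue and carries one negative charge rather than nearly two. That would matter if we wanted the exact affinity of phosphorylated occludin, but we are asking whether these positions influence binding, and substitution tests that directly. The blank GST control shows that capture depends on the tail. Our bacterial wild-type protein is unphosphorylated, so its match with alanine makes sense and shows that the three hydroxyl groups are dispensable.

We conclude that one or more of these positions influences ZO-2 association: placing negatively charged residues there halves its recovery from lysate, consistent with CK2 phosphorylation weakening the interaction.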